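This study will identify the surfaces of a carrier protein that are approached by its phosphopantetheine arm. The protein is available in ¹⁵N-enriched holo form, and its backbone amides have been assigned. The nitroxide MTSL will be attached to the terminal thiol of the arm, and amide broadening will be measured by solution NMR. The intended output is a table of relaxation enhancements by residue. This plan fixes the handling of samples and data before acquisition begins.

**Baseline.** All enhancements will be calculated against the MTSL sample itself after ascorbate reduction. This changes the label by one hydrogen atom and should preserve the conformations of the arm. The acetylated analogue ATSL will not be the default, because its head group can restrict the arm into two slowly exchanging states and split the most informative peaks. Using one component would inflate intensity ratios about twofold and overstate distances. How widely this happens is unknown, so the reference will be tested directly.

**Acquisition.** A holo ¹H-¹⁵N HSQC will be recorded first. Reductant-free protein will react with tenfold excess MTSL for 16 hours at 20 °C, followed by size exclusion and mass confirmation. All paramagnetic data will then be collected, including amide proton R₂ with initial delays of 0, 8, 16 and 24 ms, adjusted to the decay.

The same sample will receive fivefold excess ascorbic acid from a 200 mM stock and stand for two hours at 25 °C. DTT and TCEP are excluded because they cleave off the label. Measurements will be repeated after the pH has been verified and recovered peaks have reached constant intensity.

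**Acceptance.** Reference peaks will be counted and compared with holo using Δδ = √(0.5ΔδH² + 0.1ΔδN²). Small shifts, around 0.1 ppm or less, are anticipated. Doubling will disqualify the reference, regardless of a correct mass or absent ZZ-exchange cross-peaks. Suspected docking will be examined by comparing ¹⁵N relaxation of the arm's two amides with holo, using protein isotopically labelled during co-expression with a phosphopantetheinyl transferase. If ascorbate is not tolerated, ATSL may be substituted under these same criteria.

**Reporting.** We will tabulate Γ₂ = R₂(paramagnetic) − R₂(reduced). Bleached amides will be reported only as transiently within roughly 10 Å of the label. Those within about 12 Å of the attachment serine will be flagged, since a freely moving arm can broaden them too.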